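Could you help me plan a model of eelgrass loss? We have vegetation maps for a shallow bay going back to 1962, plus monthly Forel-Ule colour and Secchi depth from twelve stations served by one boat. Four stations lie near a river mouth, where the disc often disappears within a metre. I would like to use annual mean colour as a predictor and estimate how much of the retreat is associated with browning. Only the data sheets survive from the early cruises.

First establish whether your turbid samples reach class 12 or above in every year. Classes 1-11 come from the Forel set and 12-21 from the Ule set, and early crews may have used Forel alone without noting it. Acquiring Ule would then raise your predictor, and the model could attribute eelgrass loss to that purchase. Every value would still pass a range check.

Work through this before removing outliers, because a filter may discard the few correct early browns.

1. See whether the sheets number Ule separately, convert if so, and mark anything else outside 1-21 as missing.
2. Pool the stations, since they shared a boat, and plot class counts annually. List each year's highest class and its proportions of blanks, 11s and readings from 12 upwards.
3. Do the same for Secchi depths of 2 m or less. That cutoff is only a guide, so move it to where Ule classes are common in known full-scale years.
4. Multiply each year's number of turbid samples by the fraction of comparable full-scale samples reaching 12. If this predicts many and you find next to none, the year is probably capped. Heaped 11s or extra blanks add support.
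5. Locate the start of consistent Ule readings. A lone earlier year may mean occasional use.
6. Fit the colour trend and eelgrass model from then onwards. Remove capped years at all twelve stations, because dropping only the murky rows would make the early bay look too clear.

Then compare periods at the same station, season and Secchi depth. A ceiling lifting across the bay while transparency holds steady points to equipment. The size of this bias has not been established, so report how exclusion changes your estimates.

Should too few years remain, use Secchi depth as the predictor, bearing in mind that whole-metre readings could conceal change at the river mouth.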